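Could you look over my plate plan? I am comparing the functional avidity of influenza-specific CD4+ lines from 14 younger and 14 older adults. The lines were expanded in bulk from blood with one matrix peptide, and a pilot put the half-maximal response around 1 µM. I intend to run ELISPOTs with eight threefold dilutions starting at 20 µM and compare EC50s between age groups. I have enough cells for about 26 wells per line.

Stretch your dilutions down to 10 pM, and make the lowest positive concentration your primary outcome. Bulk lines contain many clones, and EC50 mostly describes the dominant ones. A highly sensitive minority shows up as a shallow tail, which may run well below your planned floor of roughly 9 nM.

Use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM in duplicate, leaving six wells without peptide. Start near 30,000 cells per well, matching expansion stage and checking that specific-cell frequencies are alike. Go lower if pilot lines never turn negative.

Decide beforehand that a dose counts when its unsubtracted mean reaches double the background, exceeds it by five spots, and follows an unbroken run of positives. Apply a Mann–Whitney test to those endpoints, treating any at the floor as ties. Report EC50 second.

If one age group simply makes twice as many spots, its endpoints could be about twofold lower at identical avidity. Therefore, compare backgrounds and replot everything as a percentage of maximum. This approach has limited support, and those plots will show whether your peptide produces a tail at all.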